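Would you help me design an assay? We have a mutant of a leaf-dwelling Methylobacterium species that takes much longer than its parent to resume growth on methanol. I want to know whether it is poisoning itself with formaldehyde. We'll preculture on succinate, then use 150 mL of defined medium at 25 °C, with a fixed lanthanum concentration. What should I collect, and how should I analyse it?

Self-poisoning is a claim about what cells hold, whereas the handiest thing to collect is the liquid around them. That liquid gains a metabolite whether the cells are swamped with it or just unable to keep it in.

If your mutant has the second defect, testing its medium would suggest a formaldehyde overload that isn't there. Its relative M. extorquens can behave this way, with a lagging mutant putting out several times the usual amount while staying alive and normal inside. Whether your species does too needs testing.

Collect cells, medium and viable counts together, from both strains, every two to three hours through the lag. Start near OD600 0.2 so that 5 mL gives a usable pellet. Spin promptly, take off all the medium for a Nash assay, and bead-beat the cells in Tris-saline. Measure the cleared lysate with Purpald at 550 nm, and divide the amount by total cell volume. Lanthanides can lower internal peaks, so first find a resuspension volume small enough to put the parent clearly above blank. Treat poisoning as supported only if the mutant's internal level exceeds its own parent's and its counts fall.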